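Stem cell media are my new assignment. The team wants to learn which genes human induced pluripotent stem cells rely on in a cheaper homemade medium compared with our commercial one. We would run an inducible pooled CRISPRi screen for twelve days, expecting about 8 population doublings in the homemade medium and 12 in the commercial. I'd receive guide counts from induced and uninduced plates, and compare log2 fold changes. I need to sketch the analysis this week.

Twelve days each sounds balanced, but 8 doublings against 12 isn't. Could I divide by doublings? In a pooled Streptococcus pneumoniae CRISPRi library, fold changes don't scale linearly between 7- and 14-generation conditions. I can't assume stem cells do the same, but if they do, I'd be blaming the homemade recipe for differences left by my arithmetic.

The clean route is to count cells at every passage and harvest each arm at 8 doublings, keeping the handling alike.

If the calendar wins, I'll graph the commercial values against the homemade ones and tag guides close to zero reads. A straight line with slope about 1.5 means division is fine. If just the tagged guides curve off, they become bounds and I scale the remainder. Any broader departure sends me to one medium sampled at both 8 and 12 doublings. If the departure vanishes there, I'll suspect medium or handling and keep it. If it lingers, we repeat with matched doublings.

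I'll propose harvesting by doubling count at our next meeting.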